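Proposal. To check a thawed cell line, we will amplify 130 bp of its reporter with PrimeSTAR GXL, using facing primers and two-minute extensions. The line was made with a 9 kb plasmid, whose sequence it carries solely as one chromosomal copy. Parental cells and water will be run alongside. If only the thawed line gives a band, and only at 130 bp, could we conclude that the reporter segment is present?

Review. Carry-over contamination is the usual objection, but blank parental and water lanes would argue against it.

Closely spaced facing primers on plasmid sequence can have a second product. With GXL and an 8-11 kb circle, they give the whole circle plus the overlap, with both primer sites copied internally. For unknown reasons, the short product fails to suppress it. One might therefore wonder whether a missing upper band signals trouble.

However, that product requires a strand to encounter the same sites again, by going round a circle or into a tandem repeat. Your single chromosomal copy offers neither route, so a lone 130 bp band is exactly what it should give. Run the assay as written, and read that band as showing that the segment is present.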